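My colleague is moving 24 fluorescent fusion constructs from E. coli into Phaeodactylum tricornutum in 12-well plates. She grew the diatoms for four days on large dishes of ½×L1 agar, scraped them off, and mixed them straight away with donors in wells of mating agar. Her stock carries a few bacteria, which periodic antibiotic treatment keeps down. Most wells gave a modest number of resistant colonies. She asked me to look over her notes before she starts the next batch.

The change I would make comes before the mating: grow the diatoms on ½×L1 agar containing 5% LB. Mineral agar seems sufficient for an alga, but four days with LB gives roughly twice the cells, and an equal number of those cells gives roughly twice the exconjugants. Supplying LB only at mating misses that head start. Her sparse bacteria are no reason to withhold it.

She should autoclave 10 g agar in 450 mL water, cool it to 50°C, and add 500 mL sterile L1 and 50 mL LB. The diatoms can then grow directly in the wells. She can seed 4 × 10⁷ per well one day ahead, or halve that for each extra day, up to four days in all. After checking microscopically for bacterial overgrowth, she should overlay 50 µL of hundredfold-concentrated donor, let it dry, and incubate for 90 minutes at 30°C in darkness. Selection follows two days of recovery.

The evidence is limited to one strain, so it is worth mating one construct with equal numbers of cells from each medium.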